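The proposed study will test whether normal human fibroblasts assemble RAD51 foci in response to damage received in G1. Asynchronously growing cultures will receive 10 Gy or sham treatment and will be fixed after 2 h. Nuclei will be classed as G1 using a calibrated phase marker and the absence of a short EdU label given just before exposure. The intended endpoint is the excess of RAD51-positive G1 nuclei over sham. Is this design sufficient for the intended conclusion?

The design needs one more arm. Under these conditions, cells irradiated before division can complete mitosis and be scored as RAD51-positive G1 cells. The phase marker correctly calls them G1 at fixation, and they lack EdU if their parents were already past S phase. Sham subtraction does not remove them, because their damage comes from the radiation. The G2 checkpoint cannot be relied on to exclude them.

**Treatment.** Parallel cultures will receive either vehicle or 50 ng/mL nocodazole, from 1 h before irradiation until fixation 2 h after it. Each treatment will have its own sham, giving four groups. All will be stained for CENP-F and RAD51, with a DNA counterstain.

**Acceptance criteria.** In each experiment, nocodazole must eliminate anaphases and telophases, showing that division has stopped. It must also leave S/G2 RAD51 foci intact, so that a loss in G1 cannot be blamed on general suppression of foci. If either criterion fails, the comparison will not be interpreted, and another mitotic inhibitor or live tracking will be tried.

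**Classification.** The same G1 definition and focus threshold will apply to every group. If early S cells or cells slipping out of arrest could be mistaken for G1, we will try continuous EdU in place of the pulse and score only EdU-negative, CENP-F-low, 2N nuclei.

**Primary comparison.** For each independent experiment, we will calculate the percentage of G1 nuclei that are RAD51-positive and subtract the matching sham value. We will then compare the nocodazole and vehicle results. The conclusion rests on this comparison.

**Decision rule.** If the verified block abolishes the excess, we will classify the signal as carry-over and retain the block in later work. If the excess is unchanged, we will conclude that carry-over is negligible under these conditions. If it is reduced, we will attribute no more than the remaining excess to damage received in G1.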